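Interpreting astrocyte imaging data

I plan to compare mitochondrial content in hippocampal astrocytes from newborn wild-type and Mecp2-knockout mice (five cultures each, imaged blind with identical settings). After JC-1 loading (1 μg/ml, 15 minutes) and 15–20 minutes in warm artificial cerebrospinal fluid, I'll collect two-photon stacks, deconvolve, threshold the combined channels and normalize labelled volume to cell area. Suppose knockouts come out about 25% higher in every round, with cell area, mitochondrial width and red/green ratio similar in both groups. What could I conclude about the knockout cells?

I start with what JC-1 needs from a cell. It was established largely in cultured cells and isolated mitochondria, and using it to measure volume assumes that the dye gets in, stays in and accumulates in mitochondria that can be distinguished optically. Cultured astrocytes are thin and well spread, so they suit the imaging. They can also express multidrug transporters that export JC-1, however, and loading depends on membrane potential. Could the knockouts simply retain more dye after the wash?

To explain a 25% difference, wild-type cells would have to lose about a fifth of their detectable mitochondrial volume below threshold. Red aggregate formation depends strongly on dye concentration, so a loading difference that large should shift the red/green ratio. It should also make the thresholded tubules look thinner. Neither happens here, and combining the channels keeps greener, less polarized mitochondria in the count. Fully depolarized ones could be missed, but I see no reason to expect so many in resting wild-type cells.

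I also wonder about optical blur, since mitochondria are near the two-photon resolution limit and their volumes will be inflated even after deconvolution. With similar widths and identical processing, that inflation should be much the same in both groups, affecting absolute values far more than the comparison. Similar cell areas also rule out a smaller denominator as the explanation.

I would conclude that the cultured knockout astrocytes contain roughly 25% more mitochondrial volume per unit area, and therefore per cell, with no evident change in polarization. Since width is unchanged, this most likely reflects greater total mitochondrial length, from more or longer organelles. The result does not tell me whether biogenesis is increased or clearance reduced, or whether respiratory capacity is higher, but it supports increased mitochondrial content in these cells.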